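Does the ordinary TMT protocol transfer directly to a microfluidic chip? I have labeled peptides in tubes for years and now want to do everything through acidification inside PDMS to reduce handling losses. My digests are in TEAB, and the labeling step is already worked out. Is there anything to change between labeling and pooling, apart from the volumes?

**Best answer:** Yes, change the quencher. Following hydroxylamine with formic acid can leave PDMS channels dark and blocked by bubbles. People tend to suspect gas from TEAB, but that buffer is fine when you quench with Tris.

Add a third of your labeling volume of 200 mM Tris (pH 8). Shake for a full hour, as mixing alone may take 20 minutes. Then double the volume with 10% formic acid.

Nobody should treat these conditions as optimized, and concentration thresholds are unknown. Try reagents alone first and inspect the acidified chambers.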